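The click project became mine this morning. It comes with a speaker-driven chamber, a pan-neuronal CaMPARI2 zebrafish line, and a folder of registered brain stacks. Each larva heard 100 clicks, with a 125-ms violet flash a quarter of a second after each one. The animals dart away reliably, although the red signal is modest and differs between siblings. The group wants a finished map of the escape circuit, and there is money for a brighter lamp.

Before buying anything, I should question that quarter second. It assumes that convertibility peaks immediately and then drains away. In fact, the best window tends to come around 500-750 ms after the stimulus, and flashing early produces just this sort of faint, uneven signal. Slow switching of the indicator may contribute, though that explanation is unproven.

If I keep the 125-ms flashes, I should start them at 625 ms. Contrast matters more to me than tight timing, so I prefer 250-ms flashes starting at 750 ms. A hundred, delivered 45 s apart, total 25 s, which should suffice if our lamp delivers about 1.1 W/cm².

The benefit has not appeared in every lab. I will therefore hold the dose constant and assign roughly ten larvae to each of four onsets: 250, 500, 750 and 1,000 ms. Reference fish will have their flash end just as the click arrives.

For hindbrain regions listed beforehand, I will divide each red/green ratio by the reference median and take log2. High values that agree between siblings will settle the schedule.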